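Rare findings are easily outnumbered by mistakes made on common things.

Genome searches for new copies of the Alu repeat also pick up normal reads from related 7SL genes. These few errors can distort the short list of disrupted genes, so those candidates need their own PCR validation.

Wildlife surveyors occasionally judge old droppings fresh or misplace an animal's call. Across many visits, vacant plots acquire residents on paper, unless the analysis distinguishes doubtful signs from certain ones. Both fields need stronger evidence for claims of presence.

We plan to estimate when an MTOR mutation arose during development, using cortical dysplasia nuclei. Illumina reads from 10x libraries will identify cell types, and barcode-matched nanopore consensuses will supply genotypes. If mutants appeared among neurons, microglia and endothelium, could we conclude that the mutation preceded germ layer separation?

That inference rests on a few positives from a large search, just where errors matter most. A non-carrier lineage is the vacant plot, and a spurious molecule, possibly a chimera or tagging error, is the misleading sign. A handful would date the mutation too early. Before assigning a date:

1. List the barcode and molecular identifier (UMI) pairs assigned to MTOR in the Illumina data.
2. Build a strict call set from long reads matching those pairs.
3. Establish carrier lineages from this set alone, treating sparsely genotyped ones as unresolved. Reserve barcode-only calls for expression comparisons within carriers.
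4. If mutant microglia persist, genotype DNA, ideally from single nuclei, before accepting or removing them. Labs disagree on whether they carry the variant, and the strict set's error rate is unknown.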